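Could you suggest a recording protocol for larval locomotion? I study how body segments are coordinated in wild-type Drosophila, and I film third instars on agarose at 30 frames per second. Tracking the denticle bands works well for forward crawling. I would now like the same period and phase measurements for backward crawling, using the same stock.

Free larvae reverse too briefly for phase analysis, and touching the head stimulates them only momentarily. Give them a continuous stimulus by tying a single filament of dental floss around the thorax and leaving it there during filming. Expect bouts of 3–10 backward waves, and analyze the straight ones. The best tension is not established, so practice indenting the body without cutting it or halting peristalsis. On limited evidence, the abdominal phase lags resemble those of the isolated nervous system. Describe the crawling as constriction-induced, because its speed may not match spontaneous reversal.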